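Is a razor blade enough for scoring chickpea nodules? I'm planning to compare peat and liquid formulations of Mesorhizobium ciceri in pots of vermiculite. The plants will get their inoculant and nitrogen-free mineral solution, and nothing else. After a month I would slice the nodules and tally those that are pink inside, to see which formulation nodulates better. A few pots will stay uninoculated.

Yes, that will do. Colour becomes a trap when chickpea is watered with the cytokinin benzylaminopurine, which induces uninfected pseudonodules whose centres, to the eye at least, turn pink as they mature. Those plants need stained sections to show infection.

Yours receive only rhizobia and minerals, so a pink interior remains a useful sign of an infected nodule containing leghaemoglobin. Look over the uninoculated pots for stray nodulation as you normally would, then slice the nodules and compare the formulations by pink nodules per plant.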